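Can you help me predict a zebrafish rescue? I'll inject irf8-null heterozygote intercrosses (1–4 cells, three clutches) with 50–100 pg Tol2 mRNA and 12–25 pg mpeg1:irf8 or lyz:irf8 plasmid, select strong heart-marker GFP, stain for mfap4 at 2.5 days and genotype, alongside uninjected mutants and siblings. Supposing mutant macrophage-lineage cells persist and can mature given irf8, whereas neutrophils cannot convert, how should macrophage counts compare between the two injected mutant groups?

The mpeg1:irf8 mutants should have clearly more mfap4-positive macrophages than the lyz:irf8 mutants. Expect partial, variable rescue with mpeg1, usually short of sibling counts, while the lyz group stays at or near the uninjected mutant level of almost none.

On your assumptions, the mpeg1 construct supplies irf8 to the persisting macrophage-lineage cells, which can then mature. The lyz construct supplies it to neutrophils, which are plentiful in these mutants but cannot convert. Because Irf8 is a transcription factor acting within the cell that makes it, expression in neutrophils should not rescue their neighbors.

Injected plasmids can express outside their intended cell type, so could either construct rescue regardless of promoter? To erase the difference, stray expression from lyz would have to reach an effective level in about as many macrophage precursors as targeted expression from mpeg1. At 12–25 pg, leakage is generally scattered, often in muscle or yolk, and those precursors are a tiny fraction of the embryo. It might produce an occasional macrophage, but is unlikely to match targeted rescue. Injection injury and Tol2 mRNA are shared by both groups, and neither replaces the missing transcription factor.

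Tol2 integration is mosaic, so strong heart GFP enriches for well-injected embryos without guaranteeing that every precursor carries the construct. Compare counts per genotyped mutant across the three clutches, and expect the mpeg1 group to range from a few macrophages to substantial recovery.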